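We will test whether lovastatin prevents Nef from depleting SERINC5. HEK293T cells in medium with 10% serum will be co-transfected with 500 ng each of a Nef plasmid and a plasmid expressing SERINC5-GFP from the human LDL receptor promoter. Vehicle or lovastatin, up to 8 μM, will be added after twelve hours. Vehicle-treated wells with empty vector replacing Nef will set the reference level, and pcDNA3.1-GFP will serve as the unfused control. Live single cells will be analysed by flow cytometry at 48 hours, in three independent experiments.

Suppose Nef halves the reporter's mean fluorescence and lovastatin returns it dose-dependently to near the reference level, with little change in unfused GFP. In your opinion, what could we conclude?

Let's draw the fluorescence as a balance between how fast SERINC5-GFP is made and how fast it is destroyed. We want Nef to increase destruction and lovastatin to block that, so we need to ask whether anything we add also changes production.

Lovastatin inhibits cholesterol synthesis, and cells respond by activating SREBP-2. One of its classic targets is the LDL receptor promoter, which is exactly what drives our reporter. We therefore expect the drug to increase SERINC5-GFP production dose-dependently, whether or not Nef is present.

How much would that take? If Nef still halves the protein, a twofold rise in production brings us right back to the reference. The 10% serum supplies LDL and will blunt the response, but roughly twofold induction remains quite plausible after 36 hours of micromolar lovastatin. This could account for the entire rescue.

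Now let's look at the controls. Unfused GFP in pcDNA3.1 runs from the CMV promoter, which lacks this sterol regulation. Its steady signal argues against a general effect of the drug or solvent on expression or fluorescence, but it would stay steady under either explanation. Our Nef-free reference receives only vehicle, so it cannot reveal the induction either.

We could conclude that lovastatin raises reporter levels in Nef-expressing cells, but not that it prevents Nef from depleting SERINC5. Promoter induction is the likeliest explanation for much or all of the recovery. We should add Nef-free reporter wells at every dose and compare the Nef-to-empty-vector ratio. If those wells rise to about twice the reference while the ratio stays near 0.5, Nef is working as before, whereas real protection would move the ratio towards 1. Better still, we should express SERINC5-GFP from a sterol-insensitive promoter and keep those dose-matched controls.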